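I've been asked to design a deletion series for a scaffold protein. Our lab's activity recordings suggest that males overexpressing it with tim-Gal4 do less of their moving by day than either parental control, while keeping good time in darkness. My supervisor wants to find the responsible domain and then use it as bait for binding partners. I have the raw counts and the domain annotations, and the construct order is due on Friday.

Mapping a domain assumes that the behavior depends on this particular protein, and I don't know that yet. Driving even luciferase with tim-Gal4 can reapportion activity while leaving period and rhythm strength alone. Our parental flies express nothing from UAS, so they could never have warned us. I might end up calling a domain essential just because its deletion construct expresses poorly.

I'll ask to hold the order and first cross the driver to the full-length scaffold, UAS-lacZ and UAS-luciferase, with background and dosage matched, preferably at one landing site. Including outcrossed parents, that means seven groups of around 32 flies in a single run, with five days of light-dark followed by at least four of darkness.

My per-fly measure in each condition will be the difference between mean day and night activity divided by their sum. The reporters against their parents will tell me what expression alone does. The deletions go ahead only if ANOVA with Tukey's test consistently sets the scaffold apart from both reporters and its parents, and the UAS-only stocks don't account for it. If the reporters mimic it, I have no evidence of anything specific to map.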